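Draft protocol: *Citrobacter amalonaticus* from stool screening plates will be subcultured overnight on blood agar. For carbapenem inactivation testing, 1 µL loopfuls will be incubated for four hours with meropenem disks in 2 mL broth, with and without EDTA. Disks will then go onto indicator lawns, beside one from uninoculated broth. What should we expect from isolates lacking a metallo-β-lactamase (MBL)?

Comments: Stale disks would show up in your uninoculated control.

However, both tubes contain crowded, living cells. Crowding magnifies weak activity, and stalling the cells can imitate blocking their enzyme. This species' chromosomal class A β-lactamase might thus erase the zone, and EDTA restore it, falsely suggesting an MBL.

Ordinarily you'd expect two large zones, or two small ones if the isolate has a serine carbapenemase. Yet *C. sedlakii* with only its class A enzyme, SED-1, can give the MBL pattern, possibly through EDTA suppressing growth. Evidence is sparse, and your species needs checking.

1. Record that pattern as unconfirmed, and maintain precautions.
2. Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR.
3. Repeat with imipenem and imipenem-relebactam disks, including serine and MBL controls. Zone recovery favours a serine enzyme.
4. Finish that comparison or sequence before lifting precautions, since genuine MBL producers can also appear susceptible and PCR negative.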